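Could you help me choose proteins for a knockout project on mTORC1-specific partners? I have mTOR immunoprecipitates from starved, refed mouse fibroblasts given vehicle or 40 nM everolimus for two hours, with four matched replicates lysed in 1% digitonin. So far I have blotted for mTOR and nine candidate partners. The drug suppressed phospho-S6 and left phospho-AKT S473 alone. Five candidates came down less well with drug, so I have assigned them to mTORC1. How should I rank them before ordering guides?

Hold the order, because those five could include mTORC2 partners. Under your conditions, expect everolimus to reduce recovery of Rictor as well as Raptor. Steady phospho-AKT offers no assurance here, since phosphorylation in cells and association after extraction can change independently.

1. Probe your existing precipitates for Raptor and Rictor. For every replicate, calculate (partner / precipitated mTOR) with drug, divided by the same ratio with vehicle. If both are consistently below one, drug sensitivity cannot tell you which complex a candidate belongs to.

2. Assign membership directly. Precipitate Raptor and Rictor separately from refed cells without drug, alongside an IgG control, and probe for all nine candidates. This step should decide your shortlist.

3. Rank highest the candidates that reproducibly accompany Raptor and stay at background with Rictor, provided both pull-downs recover mTOR. Confirm them by precipitating the candidate itself.

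Keep the everolimus data as evidence of reduced recoverable association with mTOR. They do not establish that anything dissociated before lysis, and the pattern may differ in another detergent.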